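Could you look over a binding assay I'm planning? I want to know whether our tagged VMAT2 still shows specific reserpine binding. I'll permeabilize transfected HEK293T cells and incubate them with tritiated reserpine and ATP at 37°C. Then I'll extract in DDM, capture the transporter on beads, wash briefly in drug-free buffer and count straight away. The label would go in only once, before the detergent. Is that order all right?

Yes, keep that order. The trouble with early reserpine arises when truncated VMAT2 from Pichia meets the drug only during extraction and then undergoes a full purification. Part of it ends up empty in a complex with yeast oxidase. Not every lab sees the same thing, so anyone making that preparation should assay occupancy as well as dosing the purified protein.

You will be loading warm, ATP-energized membranes, where the proton gradient stimulates binding. Reserpine loaded this way in permeabilized HEK293T cells stays measurably bound through DDM extraction and short washes, which is all your question requires.

Prepare replicate samples for total binding, along with a matched set containing excess unlabeled competitor to define background. Use equal amounts of cells, load at 37°C with ATP, and keep the washes quick and identical across tubes. Subtract the competitor counts from the totals to obtain specific binding. There is no reason to add label after capture, so run the assay with the single addition you describe.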